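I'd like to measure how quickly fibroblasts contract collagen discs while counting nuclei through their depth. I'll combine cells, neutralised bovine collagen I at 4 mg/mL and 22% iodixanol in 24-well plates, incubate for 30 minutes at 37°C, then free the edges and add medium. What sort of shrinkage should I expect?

Your recipe is dominated by something included just to help you see. In large excess, a compound needs only a slight chemical influence to stall a process. TCEP, added to protect proteins, can halt a succinate transporter, probably because it resembles the much scarcer substrate.

For you, the excess is iodixanol and the vulnerable process is fibril assembly. Expect no discs to release, and therefore no contraction data.

Even 3% iodixanol can keep this collagen from setting, though it sets again once the iodixanol is gone. Cast without it and wait 30–60 minutes at 37°C, until the gel holds when tilted. Only then add isotonic iodixanol medium, changing it two or three times. Soaking is untested, so confirm that cell-free discs stay intact, then compare contraction with unsoaked controls.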